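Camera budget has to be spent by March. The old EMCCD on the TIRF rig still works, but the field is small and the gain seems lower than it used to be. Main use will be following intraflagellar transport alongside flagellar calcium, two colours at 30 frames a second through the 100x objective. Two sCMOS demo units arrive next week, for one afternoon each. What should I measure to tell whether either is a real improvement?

Measure signal to noise on moving IFT trains at the same light dose, and how long you can keep tracking them. A back-illuminated sCMOS will probably match the EMCCD over a much larger field, but the EMCCD may still win below roughly ten photons per pixel.

Check the old camera this week. Image a stable, dim target with EM gain on and off through the same amplifier, subtract the offsets and compare counts per unit exposure. Gain falls with age, and recalibration often restores it. Save reference movies afterwards.

On each demo afternoon, record both cameras through the same splitter, with identical laser power, TIRF angle and exposure, about 30 ms. Use your dimmest real strain and at least ten fresh cells per camera. At 100x, 16 µm pixels cover 160 nm and 6.5 µm pixels cover 65 nm, so also compare the latter binned 2 by 2. Turn off denoising. From kymographs, measure train intensity above background divided by background noise, and count trains in both directions, since faint retrograde ones disappear first. For calcium, compare baseline noise in ΔF/F over equal flagellar lengths. Then repeat at half and quarter power to see which camera fails first.

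Take 1,000 dark frames in the mode you would actually use, to reveal read noise and hot pixels. Run a full-length, two-colour acquisition in your own software and check timestamps for dropped frames. If you alternate colours, you need 60 frames a second, with lasers triggered while all rows are exposing, or the rolling shutter will mix channels. Finally, measure the usable field with a dye film, because the splitter or illumination may limit it.

I would buy if an sCMOS tracks retrograde trains at the same or lower dose and captures more cells per movie. If neither does, keep the recalibrated EMCCD. Ask the vendors for drivers, adapters and trigger cables now, so installation doesn't consume the afternoon.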